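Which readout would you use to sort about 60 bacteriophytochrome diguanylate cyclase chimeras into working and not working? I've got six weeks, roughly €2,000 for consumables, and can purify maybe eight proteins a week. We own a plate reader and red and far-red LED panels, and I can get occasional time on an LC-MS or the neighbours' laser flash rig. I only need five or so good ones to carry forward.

I'd screen all 60 in E. coli using Congo red plates, then purify only the best ten or so. Cyclic di-GMP drives production of matrix that binds the dye, so active clones turn red. Purifying everything would take over seven weeks, and flash photolysis wouldn't tell you whether the cyclase switches.

Use BL21(DE3) with a compatible haem oxygenase plasmid to supply biliverdin. Spot 3 µL of density-matched cultures on low-salt agar containing about 50 µg/mL Congo red, trying both no IPTG and about 10 µM, since overexpression can mask regulation. Grow replicate plates at 25 °C for two to three days under red light, under far-red and in darkness. Include empty vector, a constitutive cyclase and, if available, a known light-regulated one on every plate.

Spend the first week getting those controls to separate and the second screening three colonies per construct. Photograph under identical lighting and rank by contrast in either direction, since some chimeras may be light-repressed. Always-red clones deserve a retest at lower expression, and always-pale ones at higher. Keep plate temperatures matched, because matrix production is temperature-sensitive.

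In weeks three and four, purify the hits and check photoconversion by absorbance. Measure initial rates in light and dark, starting with 1 µM protein, 200 µM GTP and 10 mM magnesium chloride. Pyrophosphatase plus malachite green on quenched samples is cheap and keeps the reader's beam from switching the protein. Confirm the best five in one LC-MS session, favouring good yield, low off-state activity and roughly fivefold switching or better. That should fit your budget and leave two weeks spare.

If Congo red gives poor contrast, a fluorescent cyclic di-GMP reporter read at the endpoint is more quantitative, provided you can get the plasmid quickly. Otherwise, incubate cleared lysates with GTP in light and dark and batch them for LC-MS, as lysate phosphate and phosphatases would swamp malachite green.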